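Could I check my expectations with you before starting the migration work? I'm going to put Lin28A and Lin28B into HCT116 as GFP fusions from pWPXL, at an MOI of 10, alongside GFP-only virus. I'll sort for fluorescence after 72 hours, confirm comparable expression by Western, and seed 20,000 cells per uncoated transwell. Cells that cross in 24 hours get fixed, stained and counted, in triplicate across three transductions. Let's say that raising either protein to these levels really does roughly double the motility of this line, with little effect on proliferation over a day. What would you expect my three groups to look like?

The first thing I notice is the size of the tag. GFP is about 27 kDa, roughly as big as Lin28A or Lin28B itself, and a green cell with a band of the right size doesn't prove that the fusion binds RNA. So could you end up with two inactive proteins and three identical groups?

For that to happen, GFP would have to stop the cold-shock domain or the zinc knuckles from folding, or keep them away from the RNA. Those are compact modules that fold on their own, with flexible sequence at both ends of the protein, and GFP also folds independently. A terminal tag therefore has room to sit out of the way, which makes this a favourable sort of protein to fuse. Even a modest loss of activity per molecule should be cushioned by strong expression from pWPXL at an MOI of 10. I don't see a reason to expect either fusion to be dead, so I'd keep the constructs as they are.

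The comparison itself is well matched. All three groups go through transduction and sorting and all express GFP, and sorting keeps untransduced cells from diluting the effect. With little change in proliferation over 24 hours, extra cells on the underside will reflect extra migration. As the membranes are uncoated, you'll be measuring movement through pores, so call it migration when you write it up.

I'd expect GFP-only to be lowest, with Lin28A and Lin28B each at roughly twice that level and no clear difference between them. If the control gave, say, 50 cells per field, both fusions should give around 100. Absolute counts will wander between runs, so average the triplicate wells, compare each fusion with its own GFP control, and treat the three transductions as your replicates.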